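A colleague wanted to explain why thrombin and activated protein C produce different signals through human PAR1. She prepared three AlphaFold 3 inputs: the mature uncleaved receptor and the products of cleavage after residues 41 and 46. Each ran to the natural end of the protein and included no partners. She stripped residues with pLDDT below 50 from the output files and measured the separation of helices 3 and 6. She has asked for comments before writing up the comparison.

Rerun all three forms with the input ending at the same residue just after helix 8. The confidence filter came too late to protect the measurement. AlphaFold 3 can lodge the disordered tail in the effector cavity, and stripping it out leaves a receptor shaped around an invisible occupant.

She should also recover the unfiltered files, tally tail insertions, and check whether they accompany wider separations, since the size of this bias is not established.

For the new runs, 20 seeds of five models per form will do. Helix 8 should remain intact, and a slightly different boundary should give similar answers. I would plot the 3.50 to 6.36 Cα distance against 5.58 to 8.47, do likewise for two ligand pocket distances, and add active and inactive references.

Any opening confined to the old runs implicates the tail. For opening that remains, she should examine tethered ligand docking, even in uncleaved PAR1, and allow for training bias. Contrasts among the shortened forms can then motivate recruitment assays, although their frequencies are not cellular populations.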